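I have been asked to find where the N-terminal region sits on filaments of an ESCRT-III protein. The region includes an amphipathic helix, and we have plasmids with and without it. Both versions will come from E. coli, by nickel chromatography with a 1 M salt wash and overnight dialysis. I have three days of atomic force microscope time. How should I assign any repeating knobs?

All I would know of a knob is its form and position. Unrelated materials can take the same form, so naming by eye tends to find too much of whatever one wants. Histologists meet this in bone grafts, where round holes pass for fat cells yet can fail fat stains, probably being leftover implant gel.

What could be left over in my sample? An amphipathic helix binds membrane, and mine will meet plenty during lysis. Salt won't break a hydrophobic contact. Lipid on successive subunits could look like an orderly row of domains, and I would draw protein where there is none.

Yeast septins appear to do this, retaining periodic lipid clusters despite detergent lysis, high salt and two affinity columns. I can only suspect it of my protein, but a smooth deletion filament would fit either explanation. So I'll make chloroform and methanol extracts of both constructs and of buffer, and look for bacterial phospholipids by mass spectrometry, with a spiked sample to check recovery. I'll favour protein only if those tests are negative and the knobs hold a steady, domain-sized volume without fusing.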